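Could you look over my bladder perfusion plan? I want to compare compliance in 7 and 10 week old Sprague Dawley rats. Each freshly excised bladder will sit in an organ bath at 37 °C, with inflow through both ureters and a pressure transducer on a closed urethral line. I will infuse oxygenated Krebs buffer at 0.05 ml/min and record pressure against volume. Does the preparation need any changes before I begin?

Your preparation suits the question. Filling through the ureters is a problem during detergent decellularization, where a thawed rat bladder that fills retains more DNA and less matrix than one drained through a cut apex. You are infusing Krebs buffer into living tissue, so there is no extraction to compromise, and you need an intact wall to develop pressure.

Purge air from the lines, zero the transducer at the level of the bladder and check the ties for leaks. Let the tissue equilibrate in warm, gassed buffer for at least half an hour. Empty the bladder, start the infusion and stop at a preset pressure within the physiological range, using the same endpoint for both ages. Repeat for a few cycles, with rests between them, to confirm that the curves are stable.

Calculate compliance as the change in volume divided by the change in pressure over a common pressure interval. Record bladder weight too, since organ size can differ with age. Keep the bladders whole and fill them as you planned.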